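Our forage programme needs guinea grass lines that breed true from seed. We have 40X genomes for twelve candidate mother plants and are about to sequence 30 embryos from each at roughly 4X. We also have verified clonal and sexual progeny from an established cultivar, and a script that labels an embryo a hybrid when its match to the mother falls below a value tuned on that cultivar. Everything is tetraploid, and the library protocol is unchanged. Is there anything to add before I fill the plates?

Yes, reserve one to three wells per mother for independent libraries of her own DNA, sequenced at 4X beside her embryos. They show what a genetically identical sample scores in that family. Background mismatch can depend on genotype even when ploidy, protocol and depth are the same, so your script could reject a true-breeding line as all hybrids. Subsampled 40X reads cannot substitute, since they contain no variation between library preparations. Put your verified progeny on the plates too.

When the reads arrive, retain confident biallelic SNPs with at least 10–12 supporting reads in the mother, and thin them to one per kilobase. Calculate 100 × matching sites / compared sites, once for her homozygous sites and once for her heterozygous sites. Each score needs at least 50 sites.

Next comes the decisive check, which is to graph the maternal libraries line by line. Lines that agree can share thresholds, while any that sit low need their own model. If a family fails throughout and its maternal libraries dropped out, repeat them before judging it.

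Fit fifth-percentile quantile regressions to the maternal libraries and verified clones to obtain each threshold, trying coverage and control type as predictors. Real clones can score slightly below maternal DNA. For groups without verified clones, take the ordinary replicates' fifth percentile minus the known clones' fifth percentile, and subtract that from the heterozygous threshold.

Then read the scores together:

- Passing both suggests a clone, or possibly a selfed unreduced egg.
- Failing just the heterozygous threshold suggests selfing.
- Failing just the homozygous threshold suggests an outcrossed unreduced egg or a similar pollen parent.
- Failing both suggests outcrossing.

Each threshold rejects about one true clone in twenty, and low-scoring lines may lose more even after adjustment. The effect is poorly documented and unexplained, so check unusual or marginal results against embryo-to-endosperm ratios from flow cytometry, ideally using the same seed lot.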